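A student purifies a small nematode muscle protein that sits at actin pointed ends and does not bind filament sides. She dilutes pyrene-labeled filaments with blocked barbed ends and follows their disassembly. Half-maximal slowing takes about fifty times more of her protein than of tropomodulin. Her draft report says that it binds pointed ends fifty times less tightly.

**Does her conclusion follow?**

No. She measured protection against subunit loss. Some cappers block addition at roughly a hundredfold lower concentration, so hers could match or beat tropomodulin against growth.

**What should she measure?**

She should titrate both proteins from low nanomolar upward on barbed-end-capped seeds, add 2 µM pyrene-labeled actin, and fit control-normalized initial slopes to r = 1 − A·c/(K + c), with concentration c, maximal inhibition A, and midpoint K.

**Could she calculate that midpoint instead?**

No. The gap is known from one protein family, and her protein might be weak in both assays.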